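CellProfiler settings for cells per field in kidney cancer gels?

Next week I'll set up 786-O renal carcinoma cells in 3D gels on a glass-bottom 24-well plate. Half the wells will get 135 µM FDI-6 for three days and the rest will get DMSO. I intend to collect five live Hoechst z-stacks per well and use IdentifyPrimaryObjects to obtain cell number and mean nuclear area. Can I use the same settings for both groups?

No choice of settings will make that count reliable. With this line, gel format and exposure, about half the cells have no nucleus visible by live Hoechst. Your pipeline would omit them, while counting pieces of the remaining, often fragmented, nuclei as extra cells.

Stain for 30 minutes with 2 µM calcein-AM for live bodies and 4 µM ethidium homodimer-1 for dead cells, adding 5 µg/mL Hoechst 33342 for the last 8 minutes. Superimpose these channels on transmitted light and focus through about 100 cells per group.

Where treated bodies are blank but DMSO nuclei at the same depth are bright, make bodies your primary objects. Try calcein outlines first, plus cells seen only by ethidium or transmitted light. How completely calcein captures the affected cells is uncertain, so compare with blinded hand counts. Leave roundness filters off, since these cells can be thin, and list inseparable clumps as colonies.

Finally, relate each DNA piece to its parent body. Present mean area as describing visible nuclei only, next to the fractions of cells with undetectable and fragmented nuclei.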